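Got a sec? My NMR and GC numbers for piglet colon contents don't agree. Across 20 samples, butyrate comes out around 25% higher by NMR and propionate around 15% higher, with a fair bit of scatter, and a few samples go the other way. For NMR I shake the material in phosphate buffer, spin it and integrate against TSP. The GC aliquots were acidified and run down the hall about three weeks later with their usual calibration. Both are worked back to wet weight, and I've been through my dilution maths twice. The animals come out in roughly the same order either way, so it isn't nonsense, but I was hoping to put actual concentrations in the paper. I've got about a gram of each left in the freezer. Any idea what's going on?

My best bet is that the NMR reads high, with separate subsamples of patchy digesta adding scatter. I'd check these in order:

1. Overlap would explain the larger butyrate gap. Its 0.90 ppm triplet sits among valerate, isovalerate and broad background signals. Compare it with the 1.56 ppm signal and fit the peaks instead of integrating.
2. Spinning leaves macromolecules in solution, which can add variable background at 1 to 5 ppm and inflate both integrals even when TSP is sharp. Overlay the spectra and look for baselines fanning apart. If they do, ultrafilter through 3 kDa filters, prewashed to remove glycerol. If you can't filter everything, subtract a local minimum baseline, tuning its width against a few filtered aliquots.
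3. A weak TSP signal inflates both acids. Broad or variable TSP suggests protein binding, so use the same filters and add TSP afterwards. It also relaxes slowly, so rerun one tube with a 30 second delay and see whether the ratios fall.
4. The aliquots may have changed. Fermentation continues in neutral buffer unless kept cold and filtered promptly, while acidified samples can lose volatile acids. Ask whether the GC aliquots were tightly capped and frozen, and whether an internal standard went in before extraction.

Try the overlay and refitting first, since they cost no sample. Then take five samples spanning the disagreement, homogenise about 200 mg each on ice and split each filtered extract between both methods on the same day. Include a shared standard mix and a spiked portion. The standard exposes calibration errors, and the spike tests recovery, although it won't reveal overlap or background.

Publish concentrations from whichever method passes, ideally with 90 to 110% recovery, since a flat baseline alone doesn't prove accuracy. If fresh extracts agree, blame the original preparation or storage and re-extract and filter all 20.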